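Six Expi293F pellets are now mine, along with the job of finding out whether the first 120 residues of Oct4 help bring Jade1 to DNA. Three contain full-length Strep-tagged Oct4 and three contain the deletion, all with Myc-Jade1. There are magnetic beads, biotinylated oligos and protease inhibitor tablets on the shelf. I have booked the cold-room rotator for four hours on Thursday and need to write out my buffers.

Tablets alone barely touch the proteasome. Shortened Oct4 could decay on that rotator, and I would mistake its absence for poor binding. I will add fresh MG-132 to all six lysates and the binding buffer, at 20 µg/mL. That dose is only lightly documented, so I will check that tag signals in the whole mixture, with beads, hold steady from start to finish. I will pick the MORE oligo, since Oct4 recruits Jade1 better there than on an octamer. Full-length Oct4 can also lower Jade1 levels, so each bound Myc signal gets divided by its own input.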